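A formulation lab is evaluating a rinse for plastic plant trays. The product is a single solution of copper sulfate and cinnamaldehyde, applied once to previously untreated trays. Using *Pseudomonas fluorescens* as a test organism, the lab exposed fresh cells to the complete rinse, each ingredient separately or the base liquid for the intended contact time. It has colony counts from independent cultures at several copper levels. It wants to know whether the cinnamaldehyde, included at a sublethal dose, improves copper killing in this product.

Both ingredients come from one solution, applied once, so the cells meet them together in use just as they did in the assay. The ordinary four-group comparison is therefore right.

Timing becomes a problem when the question is whether an aldehyde can sensitize at all, or when exposures may be staggered. In cultured *Mycobacterium tuberculosis*, methylglyoxal sensitizes when added with copper and para-hydroxybenzaldehyde when added a day earlier, while thinner evidence suggests that swapping the schedules makes each protective. Such questions call for both schedules. This product has no pretreatment stage, so the existing counts suffice.

The calculation follows from how those counts arise:

1. Convert colonies to viable cells per milliliter, using the dilution and plated volume. Call the value for the base liquid N.
2. Let a be the fraction remaining with aldehyde alone and c the fraction remaining with copper alone. Those groups yield Na and Nc.
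3. If the ingredients act independently, the complete rinse yields Nac. Write its actual yield as Nack, where k measures the departure from independence.
4. Dividing the combination by the aldehyde-only count gives ck. Dividing the copper-only count by the untreated count gives c.
5. Take logarithms and subtract to isolate log10(k): I = log10(combination / aldehyde only) − log10(copper only / untreated).

Calculate I separately for each culture and copper level. Zero corresponds to independent action, a negative value to sensitization and a positive value to protection. For example, −1 would mean one tenth as many survivors as independence predicts.

Verify that a is close to one, that copper alone leaves countable colonies and that the sign agrees across cultures. Where the complete rinse leaves no colonies, use the detection limit to put an upper bound on I.

If I is consistently negative, the lab can conclude that cinnamaldehyde improves copper killing of this organism when the two are applied together under the tested conditions.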